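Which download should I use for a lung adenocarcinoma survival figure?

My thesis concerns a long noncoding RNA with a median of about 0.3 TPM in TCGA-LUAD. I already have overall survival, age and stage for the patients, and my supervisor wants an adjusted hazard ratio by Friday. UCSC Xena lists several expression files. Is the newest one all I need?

Download both the GDC STAR and legacy RSEM files, and declare one primary before looking at survival. For a transcript this scarce, they can correlate at only about 0.4 and support different conclusions. How often that happens is unknown, so calculate your gene's Spearman correlation across the shared patients. Within those patients, standardize each version as (x − mean)/SD, then fit identical Cox models with age and stage. Show the correlation and both per-SD hazard ratios with intervals. If the conclusions conflict, keep your primary estimate and call it processing-sensitive.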